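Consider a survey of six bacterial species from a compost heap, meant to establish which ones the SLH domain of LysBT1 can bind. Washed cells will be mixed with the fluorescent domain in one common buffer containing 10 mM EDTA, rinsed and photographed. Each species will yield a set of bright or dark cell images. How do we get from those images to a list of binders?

A cell looks bright when probe attaches in the chosen buffer and survives rinsing. Each image therefore reflects both strain and treatment. Treatment can decide the outcome: this domain labels untreated E. coli BL21(DE3) and Geobacillus stearothermophilus, but neither in 10 mM EDTA. It follows that a dark compost isolate could be either a non-binder or a similar case. Separating these requires a second observation with only EDTA removed. Hence, split every culture, stain with and without EDTA, and match exposures. Report no detectable binding only when both portions stay dark while the native host labels.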